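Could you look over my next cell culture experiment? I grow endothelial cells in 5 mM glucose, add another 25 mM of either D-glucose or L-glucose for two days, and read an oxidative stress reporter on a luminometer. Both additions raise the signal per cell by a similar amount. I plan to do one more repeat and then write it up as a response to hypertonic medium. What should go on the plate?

Run baseline medium and both sugars alongside wells given 25 mM sorbitol. L-glucose controls for metabolism, but it keeps glucose's chemical reactivity and may itself trigger your reporter, so matching signals cannot establish hypertonicity as the cause. Sorbitol is nonreducing. Across independent cultures, estimate sorbitol minus baseline and each glucose minus sorbitol, with confidence intervals. If all three additions act alike, osmolarity is likely. If both glucoses exceed sorbitol, that favors a glucose effect independent of metabolism. L-glucose activity varies by readout, so neither outcome is assured. If sorbitol is ambiguous, add an unrelated osmolyte.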